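After a night in a dialysis bag, a shortened DNA-unwinding enzyme can still work with no ATP added. It seems to need no fuel, but probably carries bound nucleotide through purification. Longer dialysis can reveal the requirement. In general, leaving out an ingredient does not establish its absence, and adding it reveals little if it is already there.

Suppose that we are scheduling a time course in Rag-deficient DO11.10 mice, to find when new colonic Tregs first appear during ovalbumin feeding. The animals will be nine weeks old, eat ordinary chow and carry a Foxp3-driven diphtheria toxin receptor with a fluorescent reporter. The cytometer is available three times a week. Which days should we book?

Day zero, like the dialysed enzyme, is defined only by what we have withheld. Ovalbumin corresponds to added ATP, and cross-reactive food or microbial antigen probably corresponds to the carried fuel. Tregs present at the first harvest could make conversion look very early, and later gains modest. Unlike bound nucleotide, however, gut antigen is continually replenished, and purified diet gives only a partial reduction.

Untreated mice of this strain can surpass wild-type intestinal Treg percentages while having none in the thymus and few in the spleen. Findings differ between laboratories, so book the first session for untreated colons, comparing chow with purified diet begun before weaning. If Tregs are present, allow time to deplete them through the receptor and confirm their loss before feeding. Then sample on, say, days two, four and seven, counting Tregs in depleted, diet-matched controls without ovalbumin each time.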